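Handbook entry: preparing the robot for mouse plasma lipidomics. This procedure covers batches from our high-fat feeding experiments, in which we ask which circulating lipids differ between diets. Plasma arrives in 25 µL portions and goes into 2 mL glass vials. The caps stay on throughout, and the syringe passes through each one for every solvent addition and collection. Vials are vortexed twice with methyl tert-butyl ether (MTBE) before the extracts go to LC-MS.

A rushed batch under PTFE/silicone caps could report lipids as low when polysiloxanes had suppressed their signals. Punctures break the facing, letting MTBE extract the silicone.

1. Cap with PTFE-only discs, because removing the silicone typically shrinks these peaks at least a hundredfold.
2. Install a conical side-port needle (style 5), because blunt tips can core discs and clog the syringe.
3. Hold vials near 4°C and work promptly, because the holes stay open.
4. Check fully pierced and vortexed blanks for peaks 74.019 Da apart, because supplies vary and intact septa conceal the contamination.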